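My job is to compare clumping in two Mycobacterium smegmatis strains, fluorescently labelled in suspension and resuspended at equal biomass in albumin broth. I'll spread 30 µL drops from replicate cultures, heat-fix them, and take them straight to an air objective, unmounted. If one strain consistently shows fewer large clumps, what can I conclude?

These are loosely held deposits, and such things can leave or relocate when liquid passes over them. Rinsing printed gene-delivery spots, for instance, can contaminate their neighbours, possibly by sweeping material across. Albumin and heat give mycobacteria a poor grip during staining, which is why broth smears bound for the staining rack need UV-C too. Missing clumps could then just be clumps that washed away.

But that requires a liquid, and none touches my slides after drying. Labelling happens in the tube, and there isn't even mountant. What I deposit is what I image.

I could conclude that this strain yields fewer large clumps under this preparation. I'll heat-fix as planned and score both strains alike.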